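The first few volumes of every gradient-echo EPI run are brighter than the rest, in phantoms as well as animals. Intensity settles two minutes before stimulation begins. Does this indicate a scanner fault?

No, this is the normal approach to steady state. The first excitation acts on fully relaxed magnetisation, whereas later ones arrive before T1 recovery is complete, so the signal falls over a few volumes and then levels off. That is why phantoms show it too.

Discard those volumes before motion correction and analysis, shifting your stimulus onset times to match. Alternatively, add dummy scans covering about five times T1, roughly 10 s for brain at high field, and check whether your trigger fires before or after them. With two minutes of settled baseline before stimulation, your responses are unaffected.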